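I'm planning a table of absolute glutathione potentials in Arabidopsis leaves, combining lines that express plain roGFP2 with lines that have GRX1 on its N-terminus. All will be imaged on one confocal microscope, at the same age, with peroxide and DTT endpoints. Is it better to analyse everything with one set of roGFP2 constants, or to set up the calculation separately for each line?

A shared calculation assumes that similar molecules are numerically interchangeable. When they aren't, the second is described as though it were the first, and the mismatch turns up as a finding. Antifungal peptides offer a warning: one factor for converting buffer doses to growth medium can suit one peptide and badly overdose its close relative, probably in part because they tolerate salt differently.

Your shared factor would be the midpoint. Given equal true potentials, the fusion lines would look more oxidized, and you might credit the plants with a difference belonging to the sensors.

Calculate separately for each construct. Glutaredoxin's catalytic action cannot shift an equilibrium, but its attachment can alter the sensor, by a mechanism still unproven. The limited measurements put free roGFP2 near −278 mV and the fusion near −290 mV, so the customary −280 mV makes fusion results about 10 mV too oxidizing. Use those two values provisionally, confirm them with parallel DTT titrations at pH 7.0, and list each midpoint in your table.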